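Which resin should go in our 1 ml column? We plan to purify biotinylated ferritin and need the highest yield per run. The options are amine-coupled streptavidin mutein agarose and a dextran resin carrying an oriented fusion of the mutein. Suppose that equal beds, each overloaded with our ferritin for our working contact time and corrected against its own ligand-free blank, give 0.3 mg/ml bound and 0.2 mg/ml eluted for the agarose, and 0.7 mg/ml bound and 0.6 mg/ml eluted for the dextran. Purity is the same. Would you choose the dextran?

Yes, on those readings I would.

The time to be wary of an oriented resin is when someone picks it on the assumption that better presentation must mean more capacity. What counts is the amount of ligand per ml multiplied by the targets each ligand binds, and a sparse resin can lose despite efficient ligands. For heavily biotinylated bovine serum albumin, M18 amine-coupled to Affi-Gel 15 holds about double what Sephadex G-100 saturated with M18-L-DBD does, because the Sephadex carries much less ligand.

Your figures, though, would be direct measurements per ml with your own target. Overloading reveals the capacity, the blanks account for sticking to the beads, and the contact time matches real use. Ligand density and binding per ligand are both already included in the answer. You would also have the eluates, showing three times as much recovered ferritin from the dextran. The albumin ranking does not override that, and you need no explanation of the difference to act on it.

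Pack the oriented dextran resin and load comfortably below 0.7 mg, say 0.5 mg per run.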